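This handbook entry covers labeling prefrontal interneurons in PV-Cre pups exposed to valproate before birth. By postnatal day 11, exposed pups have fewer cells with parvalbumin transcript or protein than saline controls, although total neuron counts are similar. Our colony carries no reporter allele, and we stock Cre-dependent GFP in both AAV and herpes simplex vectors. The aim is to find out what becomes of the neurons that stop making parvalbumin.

1. Stain exposed and control pups for Cre protein at the injection age, alongside parvalbumin protein and, separately, transcript. Cre can remain after both become undetectable, so parvalbumin cannot show which cells are reachable.
2. Divide Cre-positive, parvalbumin-negative cells by all Cre-positive cells. A raised fraction with stable Cre totals indicates that affected neurons are accessible without a reporter.
3. If so, inject the faster herpes vector promptly, because nobody knows how long Cre lasts.
4. Collect about three days later and count every GFP cell, because parvalbumin-negative cells include your targets.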